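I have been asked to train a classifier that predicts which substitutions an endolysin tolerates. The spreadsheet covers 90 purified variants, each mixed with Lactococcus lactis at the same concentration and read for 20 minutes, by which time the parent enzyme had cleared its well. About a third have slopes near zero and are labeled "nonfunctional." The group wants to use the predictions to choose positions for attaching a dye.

I should get the flat variants recorded for at least three hours before training anything. An impaired endolysin can sit for over an hour, then lyse quickly and kill about as well as its parent. These labels may therefore mix dead enzymes with delayed ones, and my model would learn to forbid usable positions. No reanalysis can recover a decline that was never recorded.

I'll request equal doses, a starting OD near 0.6, readings every minute and shaking every five, with parent and enzyme-free wells alongside. Unfinished curves need more time, especially since the three-hour guideline has little evidence behind it.

After correcting for enzyme-free decay, I'll fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with upper plateau A1, lower plateau A2, midpoint t0 and width τ. That gives me two prediction targets: lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ).

Colony counts against matched controls at one and three hours will check the labels. Anything still flat becomes "no lysis detected," with time and dose attached.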